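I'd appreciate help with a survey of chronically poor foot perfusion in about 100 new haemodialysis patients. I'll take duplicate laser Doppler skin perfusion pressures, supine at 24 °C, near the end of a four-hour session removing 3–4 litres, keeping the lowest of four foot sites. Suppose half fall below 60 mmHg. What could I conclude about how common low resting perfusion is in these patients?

Let's follow the pressure from the heart to our number. It starts with circulating volume, and we have just removed 3 to 4 litres, usually faster than the tissues can refill the plasma. Arterial pressure often falls, and the remaining flow is diverted from the skin by vasoconstriction. Some more pressure is lost along the leg arteries, which is the chronic part we want, but the cuff only sees what is left after all these losses.

Is the temporary part big enough to matter? A fall of roughly 10 to 20 mmHg in skin perfusion pressure is plausible, enough to move someone resting at 70 below 60. Duplicates will simply reproduce it. We then keep the lowest of four sites, which suits patchy disease but also favours low readings, probably by a smaller margin.

We can conclude that half have a low worst-site pressure late in dialysis. That probably overstates chronically low resting perfusion, and although real disease is common in these patients, we cannot recover its prevalence from these readings. Let's measure before dialysis or on a non-dialysis day, record arm pressure alongside, and confirm low values on another visit. Paired late-session readings would show how many are low only during treatment.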